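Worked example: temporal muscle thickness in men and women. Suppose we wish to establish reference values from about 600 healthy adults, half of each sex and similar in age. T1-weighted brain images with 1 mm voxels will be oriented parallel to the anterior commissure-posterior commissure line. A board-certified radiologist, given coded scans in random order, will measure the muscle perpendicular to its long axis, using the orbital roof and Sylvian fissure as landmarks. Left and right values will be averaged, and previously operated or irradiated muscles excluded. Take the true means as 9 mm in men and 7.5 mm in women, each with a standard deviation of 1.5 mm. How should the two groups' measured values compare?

I have a true gap of 1.5 mm, so I want to know whether measurement could shrink or distort it. My first thought is that the radiologist chooses the slice and edges by eye, and another reader might choose differently. But the orientation and landmarks constrain that choice, and one person reads both sexes in random order. A habit of measuring generously would shift both means together. To erase the gap, the bias would have to differ between sexes by 1.5 mm, whereas I would expect a few tenths at most. Reader offset matters more when others later apply the reference values.

I also wonder about 1 mm voxels, but the muscle spans seven to nine of them, and edge errors largely average out across sides and people. A rough random error of 0.5 mm would only widen the standard deviation from 1.5 to about 1.6 mm.

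I therefore expect men to measure about 9 mm and women about 7.5 mm. With 300 per group, the difference has a standard error of about 0.13 mm, giving a 95% interval of roughly 1.25 to 1.75 mm. The means will differ clearly, individuals will overlap considerably, and sex-specific reference values are justified.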